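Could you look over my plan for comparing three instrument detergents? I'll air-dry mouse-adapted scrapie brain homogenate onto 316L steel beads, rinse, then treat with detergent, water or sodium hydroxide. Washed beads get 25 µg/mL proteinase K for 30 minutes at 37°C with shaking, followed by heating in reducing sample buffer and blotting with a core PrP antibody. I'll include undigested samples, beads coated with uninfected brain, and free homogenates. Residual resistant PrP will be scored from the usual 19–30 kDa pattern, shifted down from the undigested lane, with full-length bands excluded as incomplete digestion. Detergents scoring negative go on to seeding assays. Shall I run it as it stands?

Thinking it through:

What stays on the beads after drying and rinsing? It is the most firmly attached protein, which is the right challenge for a detergent. The water treatment gives a baseline. Could leftover detergent or alkali disable the protease? Washing makes that a small risk.

What does proteinase K meet next? It meets aggregates dried against metal. The familiar 19–30 kDa pattern requires the enzyme to reach and remove the flexible N terminus. That happens readily in suspension. On steel, that segment may be stuck down or buried in the dried film. Real scrapie PrP could then survive at full length, and the scoring rule would discard it.

Would the controls catch this? Free homogenate only shows that digestion works in suspension. Uninfected beads are more useful, because they show whether steel also shelters normal PrP. If they clear while infected beads keep full-length bands, I cannot dismiss those bands as a failed digest.

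What about molecules that do get cut? Some cores may lose their attachment and enter the digestion liquid during shaking. Heating only the beads would miss them. So the beads could be enriched for the very form that is excluded. A detergent might then look clean while leaving plenty of PrP behind.

Does the seeding assay rescue this? It should expose false negatives eventually. But the blot comparison would still be wrong, and poor detergents would advance.

I would not run it with the present scoring. I am unsure how much protection steel will give, but the risk is real enough to justify two changes. First, count PrP surviving at any size, including full length, against identically treated uninfected beads. If those also retain signal, call the result unresolved. Second, stop the protease and blot the digestion liquid alongside the bead extract. Call a detergent negative only when both fractions are clear and the water-treated infected beads are plainly positive.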